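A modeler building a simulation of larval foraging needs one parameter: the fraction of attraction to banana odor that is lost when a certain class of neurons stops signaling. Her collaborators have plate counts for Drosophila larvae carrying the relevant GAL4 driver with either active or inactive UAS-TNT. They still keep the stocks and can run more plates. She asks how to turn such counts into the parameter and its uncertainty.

Start with one plate. If O larvae reach the odor zone and S reach the solvent zone, its preference index is (O − S)/(O + S).

Now consider what sets each genotype's mean. Let b be the baseline, d the effect of carrying the driver, t the effect of the active strain itself, and s the effect of silencing. Assuming these add, the four means are as follows.

Inactive TNT alone gives A = b.

Active TNT alone gives B = b + t.

The driver with inactive TNT gives C = b + d.

The driver with active TNT gives D = b + d + t + s.

The existing counts supply only D − C = t + s. We cannot assume that t is zero, because the active strain can apparently reduce attraction without a driver, even after backcrossing and at a dose that saturates wild-type attraction. The simulation would then credit the neurons with the strain's defect. The evidence rests on one odorant and assay, and no standard value of t exists.

The driverless crosses measure it directly, since B − A = t. It follows that s = (D − C) − (B − A).

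The index is bounded, however, and poorly attracted larvae have little attraction left to lose. Subtraction is safest when t is near zero, which makes dose selection the crucial step. Pilot A, B and C at several concentrations and fix the lowest at which all are robust and similar. Then run all four genotypes together, with about 20 plates of 50 larvae each.

Fit a two-way ANOVA, whose interaction contrast estimates s, and require D to lie below both B and C in post-hoc tests. If D resembles B, the data establish no contribution from the neurons.

With the controls alike, the fraction lost is f = −s/C. Resample plates within genotypes and recalculate f to obtain a confidence interval. The modeler should apply it only at the tested concentration, since other doses may use other pathways.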